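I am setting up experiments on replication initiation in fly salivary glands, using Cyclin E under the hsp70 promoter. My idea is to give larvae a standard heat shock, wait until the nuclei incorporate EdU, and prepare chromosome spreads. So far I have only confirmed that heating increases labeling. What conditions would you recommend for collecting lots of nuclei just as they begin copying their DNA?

Set the bath to 35 °C and pulse for 30 minutes. The standard 37 °C postpones and disperses S phase entry, probably because blocked transcription recovers unevenly, so even complete labeling conceals mixed stages. The milder pulse brings nuclei in over about 20 minutes.

Use animals nearing pupation, whose own S phases have mostly finished. Allow 70–90 minutes at room temperature, then dissect, label briefly and fix. The evidence is qualitative, so verify early patterns in your stock across 60–100 minutes, with unshocked controls.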